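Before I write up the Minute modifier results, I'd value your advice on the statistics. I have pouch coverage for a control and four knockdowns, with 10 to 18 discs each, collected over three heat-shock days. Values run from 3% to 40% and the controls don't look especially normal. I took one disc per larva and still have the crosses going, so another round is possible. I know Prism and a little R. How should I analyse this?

I'd fit a linear model to logit-transformed coverage, with genotype and heat-shock day as factors, then compare each knockdown with the control using Dunnett's test. One disc per larva gives you the right unit, and the logit usually tames skewed proportions.

With coverage as a fraction, and genotype and day as factors with the control first, run:

`fit <- lm(qlogis(coverage) ~ genotype + day, data = d)`

`emmeans::emmeans(fit, trt.vs.ctrl ~ genotype, adjust = "mvt")`

- Check the residuals with `plot(fit)`, rather than testing raw controls for normality, since pooling days can itself distort the distribution.
- If you used both sexes and recorded which was which, add `+ sex` or analyse each separately. Minute coverage tends to be lower in males, so pooling can split controls into two clusters, and uneven sex ratios can mimic a modifier.
- Plot every disc, coloured by day, and report effects with 95% confidence intervals, plus disc and day numbers.
- If effects vary noticeably between days, analyse the genotype means for each day, still including day as a factor. This is more conservative and also allows for shared vial effects.

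In Prism, transform the values and use two-way ANOVA with main effects only, followed by Dunnett's test. Beta regression is a good alternative if residuals remain poor, whereas Kruskal-Wallis ignores day.

Another round is worthwhile if the larvae were unsexed, or if any knockdown lacks same-day controls, rests on one day or has an interval too wide to interpret. Decide its size beforehand, say ten discs of one sex for all five genotypes, and include it whatever it shows.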